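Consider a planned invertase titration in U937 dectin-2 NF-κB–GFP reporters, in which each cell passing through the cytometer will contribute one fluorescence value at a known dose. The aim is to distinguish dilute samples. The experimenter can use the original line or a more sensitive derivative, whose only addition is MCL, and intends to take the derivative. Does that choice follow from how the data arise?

Cells vary, so each dose produces a GFP distribution. Observing GFP reduces uncertainty about dose by H(dose) − H(dose | GFP), which equals H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p. Maximizing over dose probabilities gives channel capacity.

Capacity thus depends on overlap, and can fall as sensitivity rises. Extra FcRγ brightens and sensitizes these reporters but raises their baseline and nearly halves capacity, so adaptor choices require comparing capacities.

Here, however, the addition is MCL, which increases both sensitivity and capacity with invertase. Use the derivative as intended.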